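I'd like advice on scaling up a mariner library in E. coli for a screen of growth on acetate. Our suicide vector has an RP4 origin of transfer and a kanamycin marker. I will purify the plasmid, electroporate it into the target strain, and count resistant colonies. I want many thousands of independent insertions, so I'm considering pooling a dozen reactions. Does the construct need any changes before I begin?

No, use it as it is. Recipient loss becomes a concern when excess RP4 donor cells mate with bacteria lacking entry exclusion, and that is when trbK belongs in the transposon. You are electroporating purified DNA. An origin of transfer alone supplies no mating machinery, so trbK would have nothing to exclude.

Use well-washed competent cells and desalted plasmid, allow a short recovery, and plate on kanamycin alongside a no-DNA control. Estimate from one reaction how many you need, then pool that many and measure library depth by unique insertions.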